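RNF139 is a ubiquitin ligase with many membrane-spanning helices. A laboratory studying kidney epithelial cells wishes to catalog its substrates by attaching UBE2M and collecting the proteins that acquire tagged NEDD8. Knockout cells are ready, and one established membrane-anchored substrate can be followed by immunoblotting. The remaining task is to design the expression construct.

Make several constructs and let measured transfer decide. Deleting only the RING can yield an expressed but nearly inactive fusion, whereas a short cytosolic fragment can label even a membrane-anchored protein. Compare three RING-free fusions: the smallest cytosolic domain likely to bind substrates or ubiquitin, that domain plus its neighboring binding region, and the complete RING deletion. Proceed only with those that raise both total NEDD8 conjugates and modification of the established substrate above the level seen with unfused ligase. Support for short fragments comes from AMFR alone, so this pilot is essential.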